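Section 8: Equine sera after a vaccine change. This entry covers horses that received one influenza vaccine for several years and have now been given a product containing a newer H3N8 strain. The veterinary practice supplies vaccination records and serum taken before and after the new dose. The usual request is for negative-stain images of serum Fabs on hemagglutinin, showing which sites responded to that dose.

Map both bleeds against the earlier vaccine's hemagglutinin as well as the new one. Memory cells can respond through avidity even when their Fabs bind the new protein too weakly to survive purification.

1. Express trimers of the new strain and those in the records, because recalled Fabs may stay bound only to the latter.
2. Prepare every bleed and trimer pairing separately, because strains are indistinguishable in stain. Use about 500 µg of Fab/Fc digest per 10 µg of trimer for 16–20 hours at room temperature.
3. Run size exclusion and stain promptly at about 20 µg/mL. Keep delays equal, because Fabs keep dissociating.
4. Classify 100,000–400,000 particles per complex in three dimensions to separate neighboring sites, and judge occupancy from side views.
5. Score gains against each trimer's own baseline, since older antibodies were already present, and then merge the gains.
6. Verify sites unique to an earlier strain by competition on paired sera, because the supporting evidence is slight and comes from humans.
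7. Record unseen sites as undetected, since weak binders can still escape.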